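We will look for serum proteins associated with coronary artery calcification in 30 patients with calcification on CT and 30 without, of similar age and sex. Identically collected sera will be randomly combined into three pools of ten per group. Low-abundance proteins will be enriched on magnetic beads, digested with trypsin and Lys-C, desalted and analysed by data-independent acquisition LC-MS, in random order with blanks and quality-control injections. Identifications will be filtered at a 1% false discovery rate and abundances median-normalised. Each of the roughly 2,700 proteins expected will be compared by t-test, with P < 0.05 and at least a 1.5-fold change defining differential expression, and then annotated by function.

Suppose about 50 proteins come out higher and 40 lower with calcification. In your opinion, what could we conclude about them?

Following a protein from the patient, I first see it averaged with nine other sera, leaving three observations per group. One patient with a very high level can lift a pool, though that also inflates the variance and rarely gives significance alone. Bead capture, digestion and desalting then lose some of it. Those losses should be similar between groups, but they add scatter, especially for scarce proteins.

That scatter feeds 2,700 tests. If nothing truly differed, I would expect about 135 to reach P < 0.05. The 1% false discovery rate covers only identification, so it offers no protection here. Would the fold filter rescue the list? It would remove nearly all chance hits if pools varied by only 10%, but at roughly 25 to 30%, plausible for scarce proteins, most would pass. Chance could therefore supply around 90 hits, split fairly evenly in direction.

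I would conclude only that these 90 are unconfirmed candidates, many or most of which could be false. Probably few or none would survive Benjamini–Hochberg correction, and functional annotation cannot validate them. I would report adjusted values, then measure the strongest candidates in individual sera, ideally from new patients, before claiming any association with calcification.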